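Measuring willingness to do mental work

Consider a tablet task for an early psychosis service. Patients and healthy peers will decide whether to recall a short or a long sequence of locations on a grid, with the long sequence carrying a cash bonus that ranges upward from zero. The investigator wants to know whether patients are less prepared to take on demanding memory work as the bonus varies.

Such data arise as repeated choices, which are pooled into averages that conceal anyone who always chooses hard. On grip tasks, some schizophrenia and depression samples have about three times the control proportion of such people, making depressed groups look more industrious at low reward. Laboratories report differing results, and memory tasks need their own check.

Count these participants per group, then compare groups at low and high bonuses with and without them. Exclusion can itself produce a deficit, so consider one found only that way unconfirmed. Unless they are rare, balanced and leave the estimates nearly unchanged, publish the counts and both comparisons.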